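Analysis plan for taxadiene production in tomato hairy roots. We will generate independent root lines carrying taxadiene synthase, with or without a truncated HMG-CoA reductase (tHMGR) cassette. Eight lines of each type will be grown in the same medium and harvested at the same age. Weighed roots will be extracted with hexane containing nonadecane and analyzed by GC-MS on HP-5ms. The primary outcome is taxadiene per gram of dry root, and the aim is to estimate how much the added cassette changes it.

Peak identity will be settled before yields are compared. In plant tissue, extra HMGR can raise a host compound that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107. Whether tomato roots do this is unknown, so the design includes a direct check. Replication, nonadecane and empty-vector roots would all miss a signal that the booster itself creates.

1. We will also generate lines carrying tHMGR without the synthase, using the same transformation procedure, promoter and culture conditions. These are the essential controls, because a peak they produce at the taxadiene position cannot be credited to the synthase.

2. Synthase-only, tHMGR-only and combined extracts will be acquired as full scans over m/z 30–300 under identical conditions.

3. We will inspect the tHMGR-only traces at and around the taxadiene retention time. For combined lines, we will compare spectra from the front, apex and tail of the peak with the synthase-only taxadiene spectrum. We will look especially for extra ions at m/z 218, 203, 175 and 147, which mark the known interfering compound, while treating any other mismatch as a reason to investigate.

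4. If the tHMGR-only extracts have no lookalike and the combined peak matches taxadiene throughout, we will integrate normally.

5. Otherwise, we will mix synthase-only and tHMGR-only extracts and use that mixture to try a different oven program or column first. Once the peaks are resolved, all samples will be rerun under those conditions. If they cannot be resolved, the cassette's effect will be reported as undetermined.

6. For clean peaks, content will equal the taxadiene-to-nonadecane area ratio multiplied by the mass of nonadecane added, divided by the calibrated relative response factor and the root dry mass.

Treating each independent line as one replicate, we will report the ratio of mean contents with and without tHMGR, together with its 95% confidence interval.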